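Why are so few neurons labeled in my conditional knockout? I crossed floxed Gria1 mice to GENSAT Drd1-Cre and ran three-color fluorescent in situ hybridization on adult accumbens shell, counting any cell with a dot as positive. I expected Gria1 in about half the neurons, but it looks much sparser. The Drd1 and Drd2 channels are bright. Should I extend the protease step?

Leave the protease alone for now, because the loss may be real. With that driver, most shell D2 neurons can lose a floxed gene's mRNA along with the D1 neurons. Early Cre expression would leave a permanent deletion regardless of adult markers. That explanation is unproven, and the evidence comes from one gene, so test your cross directly.

1. Hybridize Cre-negative, conditional and, if available, germline-null sections in one batch, keeping both markers. Normal D2 expression must come from the Cre-negative animals.
2. Ask for the probe coordinates. Overlap with retained exons can reveal truncated transcripts, which you can check by RT-PCR across the deletion.
3. Replace the one-dot rule, which can make around a fifth of null cells positive. Choose brightness and count cutoffs using control and null sections, then score coded slides.
4. From each cell type's positive fractions, compute (conditional − null) / (control − null).

A selective knockout gives about zero for D1 and one for D2. If both are low, you cannot assign a phenotype to D1 neurons alone.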